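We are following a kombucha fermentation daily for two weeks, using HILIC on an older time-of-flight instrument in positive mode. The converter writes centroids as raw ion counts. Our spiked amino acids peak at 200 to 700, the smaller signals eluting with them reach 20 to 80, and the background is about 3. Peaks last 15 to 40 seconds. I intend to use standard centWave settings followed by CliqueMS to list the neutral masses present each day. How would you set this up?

Those signals at 20 to 80 counts decide the setup. They probably include the adducts and fragments that CliqueMS must pair with a protonated ion to calculate a mass. By default, centWave drops every trace without three scans reaching 100, before signal-to-noise is considered. You would see your amino acids and lose the evidence for their masses.

Begin by overlaying their raw chromatograms and recording which companions truly co-elute, across the whole gradient. Then use `CentWaveParam(ppm = 15, peakwidth = c(15, 40), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, provided 15 ppm suits your instrument. The table will be larger and slower to build. Try stricter prefilter and `snthresh` values, and accept the strictest that retain your recorded ions.

After annotation, trace each missing mass to an undetected companion, a split group or an absent adduct rule. Avoid demanding closely matching shapes, since true adducts can differ. Retain lone features as possible [M+H]+. Experience with this comes mainly from TripleTOF files, so process one day both ways first.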